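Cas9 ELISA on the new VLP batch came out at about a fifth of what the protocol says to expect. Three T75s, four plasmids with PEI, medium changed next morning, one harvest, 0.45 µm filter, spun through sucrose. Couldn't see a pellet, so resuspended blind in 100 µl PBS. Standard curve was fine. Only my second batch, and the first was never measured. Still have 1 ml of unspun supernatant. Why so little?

My best bet is loss at the spin or resuspension, although an invisible pellet is normal at this scale. Run the saved supernatant and the concentrate on one ELISA, at several dilutions, with detergent lysis and matching buffer in the standards. Incomplete lysis hides packaged Cas9 even with a perfect curve, so this alone may fix the number.

Multiply each concentration by its full original volume. Going from 30 ml to 100 µl gives at most 300-fold enrichment, and free Cas9 in the medium lowers that. Around 100-fold suggests reasonable recovery and poor production, while 20-fold points to the spin or to mostly unpackaged Cas9.

For recovery, use a PES filter and spin at about 100,000 g for two hours at 4 °C over 20% sucrose. Mark where the pellet will land, drain well, and soak it in cold PBS for a few hours before pipetting gently. PEG precipitation is a forgiving fallback.

For production, transfect low-passage 293T cells at 70 to 80% confluence, using about 3 µg PEI per µg DNA, and recheck the plasmid ratio. A parallel GFP well should be over 70% positive. Harvest at 48 and 72 hours.

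Before remaking anything, titrate 0.1 to 10 µl on cells, alongside batch one if any remains. A fifth of the expected yield may still edit well.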